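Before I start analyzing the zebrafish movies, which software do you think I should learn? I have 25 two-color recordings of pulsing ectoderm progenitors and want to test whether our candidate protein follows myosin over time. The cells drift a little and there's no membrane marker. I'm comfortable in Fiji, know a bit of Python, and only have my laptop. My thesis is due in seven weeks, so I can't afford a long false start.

Stay with Fiji, using its bundled TrackMate plugin to follow the cells, and do the correlation in a short Python notebook. Both run comfortably on a laptop, and you should only need a few days to learn them.

You don't need cell outlines to compare timing. Add the two channels together and blur the result to make a third channel just for tracking. Use TrackMate's LoG detector at roughly one cell diameter and the simple LAP tracker, with a linking distance of half a cell and gap closing of two or three frames. Export the mean intensities from both original channels. If the spots chase individual pulses, use hand-placed circles that stay inside each cell, running Correct 3D Drift first if the whole field moves.

Also measure a small region where myosin accumulates. If your candidate gathers there from elsewhere in the imaged plane, gains and losses cancel in a cell-sized circle. Place the region using only time-averaged myosin and keep it fixed relative to the cell, or have it follow the pulse if that travels. Compare both sizes before concluding that your protein doesn't follow myosin.

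In Python, you only need pandas, SciPy and Matplotlib. Subtract background, remove slow trends with a centered rolling mean about three pulse periods long, and standardize each trace. Cross-correlate the channels over one period in either direction. Peak height tells you how closely your protein follows myosin, and peak position gives the delay, though be cautious about anything under one frame. Check the sign with a trace you've shifted yourself.

Average within each embryo and use embryos as your replicates. Pairing traces from different cells gives you a chance baseline. Contraction, focus changes and bleed-through can all brighten both channels together, so check a peak at zero lag against single-color or inert fluorophore recordings if you have them.

Cellpose is only worth trying if you need cell areas and can see the boundaries by eye. If tracking is the obstacle, drawing regions every tenth frame and using Interpolate ROIs in the ROI Manager is manageable for 25 movies.

Take one typical movie through to a finished plot at both region sizes in the first three days, and switch to manual regions if tracking still fails. Then freeze the settings and aim to finish by week three, leaving a month to write.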